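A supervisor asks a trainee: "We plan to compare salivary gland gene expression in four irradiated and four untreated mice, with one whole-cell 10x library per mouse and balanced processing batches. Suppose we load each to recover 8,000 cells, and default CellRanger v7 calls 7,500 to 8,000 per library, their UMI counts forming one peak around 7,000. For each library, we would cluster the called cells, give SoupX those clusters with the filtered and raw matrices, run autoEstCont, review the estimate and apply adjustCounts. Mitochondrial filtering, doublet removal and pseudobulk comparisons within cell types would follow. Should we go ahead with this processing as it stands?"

Let's start with what dissociation does to a salivary gland. Besides releasing cells, it ruptures acini and spills abundant secretory transcripts. Irradiation can change both acinar abundance and fragility, so the background may differ between groups and mimic differential expression in other cell types. We therefore want correction, and estimating it separately for each mouse lets it follow those differences.

Could that background have fooled the cell caller? If many empty droplets had been called as cells, we would be handing SoupX clusters made of soup. We would then expect excess calls or a second population at low UMI counts. Instead we have 7,500 to 8,000 calls against a target of 8,000, with one peak around 7,000 UMIs, so we have no reason to override the calls. Version 7 also counts intronic reads, but it does so in both the raw and filtered matrices, keeping them comparable.

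Next we ask whether correction could remove real expression. autoEstCont needs genes that are strongly expressed in some clusters and absent from others. A homogeneous sample would make that difficult, but a whole gland supplies acinar, ductal, immune, endothelial and stromal populations, and one UMI peak doesn't imply one cell type. Injured cells might switch on another lineage's markers, but the estimate draws on many genes, and we already review it before subtracting anything.

Then we have the order of operations. Doublets carry mixed markers, but at roughly six percent of calls they are unlikely to dominate the estimate. Subtraction can shift mitochondrial fractions somewhat, yet badly damaged cells should still stand out afterwards. Both filters can stay where they are. Finally, balanced batches keep processing day separate from treatment, and pseudobulk comparisons correctly use the mouse as the replicate. Four per group limits sensitivity to small effects without invalidating the comparison.

None of these leaves an appreciable risk that the processing will distort the result, so we should go ahead as it stands.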